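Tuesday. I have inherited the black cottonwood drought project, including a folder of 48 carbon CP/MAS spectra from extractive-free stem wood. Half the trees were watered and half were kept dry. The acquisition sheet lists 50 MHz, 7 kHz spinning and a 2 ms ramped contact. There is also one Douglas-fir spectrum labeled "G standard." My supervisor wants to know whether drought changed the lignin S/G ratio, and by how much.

S and G units each put two carbons into this part of the spectrum, S near 153 ppm and G near 148.5 and 146.5 ppm. With properly separated areas, I can simply use S/G = A(153) / [A(148.5) + A(146.5)].

Subtracting the Douglas-fir is tempting, but its own 153 ppm shoulder would probably erase some real S. I might get the direction of the drought effect right while reporting ratios about half their size and too small a difference.

I will instead build a pseudo-Voigt model of those three peaks and their overlapping neighbors. I will refine it gently on one typical tree, with positions moving only about 0.1 ppm. Both treatments then get identical locked positions, widths and shapes, leaving just amplitudes free. About seven complete reruns, starting between 90% and 10% Gaussian, will give each tree a mean and standard deviation.

That spread cannot establish accuracy, and other groups' experience is mixed. I will examine residuals for the highest and lowest ratios and book HSQC for several trees per treatment.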